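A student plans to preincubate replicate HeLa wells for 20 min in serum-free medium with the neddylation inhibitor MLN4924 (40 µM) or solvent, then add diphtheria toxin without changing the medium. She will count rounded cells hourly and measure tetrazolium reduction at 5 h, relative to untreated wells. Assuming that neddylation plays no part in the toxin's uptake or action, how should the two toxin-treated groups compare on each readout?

If neddylation is irrelevant to the toxin, both groups should round up at the same rate and lose a similar amount of tetrazolium reduction.

The inhibitor could upset this by harming cells itself, since 40 µM is well above the concentration needed to block neddylation and it remains present throughout. However, MLN4924 kills mainly through accumulation of cullin ligase substrates, DNA re-replication and subsequent apoptosis, which generally take a day or more. Just over five hours should add little rounding or metabolic loss.

The straightforward expectation therefore holds. The rounding curves should roughly overlap, and both groups should give similar tetrazolium signals at 5 h relative to untreated wells.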